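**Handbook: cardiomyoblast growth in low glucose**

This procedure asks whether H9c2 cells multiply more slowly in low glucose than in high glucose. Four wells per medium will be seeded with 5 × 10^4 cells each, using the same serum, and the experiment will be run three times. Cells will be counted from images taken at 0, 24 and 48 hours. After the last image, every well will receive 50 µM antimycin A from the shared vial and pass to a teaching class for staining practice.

High-dose antimycin A arrests H9c2 growth with some lots and largely spares it with others, which matters when arrest is attributed to complex III. Here every image precedes the drug, so nothing in the vial can affect the counts.

1. Count equal areas in each well, so that densities are comparable.
2. Divide each count by its starting value, to allow for uneven seeding.
3. Compare the media across the three runs, because runs are the independent repeats.
4. Report the glucose effect as measured, and use the shared vial for the class as planned.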